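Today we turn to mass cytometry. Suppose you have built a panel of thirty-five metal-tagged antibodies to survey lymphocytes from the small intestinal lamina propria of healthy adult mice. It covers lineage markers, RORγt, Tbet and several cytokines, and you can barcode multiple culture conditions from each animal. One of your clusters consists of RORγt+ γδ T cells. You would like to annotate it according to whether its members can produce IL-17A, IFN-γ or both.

That annotation is largely settled in the incubator, because a metal tag can only report protein that the cell has made. Use the usual PMA and ionomycin, and this cluster will look almost devoid of IFN-γ. Pretreat with IL-12, and you will see some, but you will underrepresent the cells making both cytokines. To bring those out, you need IL-23 first.

So put your suspension in complete medium at 37°C with 40 ng/mL mouse IL-23. Leave it for 3 hours, and keep transport inhibitors out. Next, bring the culture to 50 ng/mL PMA, 750 ng/mL ionomycin and 1 µL/mL GolgiStop, which supplies monensin. After a further 3.5 hours, wash with cold PBS. Apply your viability reagent, such as cisplatin, and your surface antibodies. Then fix and permeabilize for the transcription factors and both cytokines, and finish your normal preparation for acquisition.

Spend three more barcodes on each mouse. One is for monensin by itself, one for PMA, ionomycin and monensin without priming, and one for 20 ng/mL IL-12 in place of IL-23. You want that last condition because support for the difference is still slim, and you should see how large it is on your instrument.

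Within the live RORγt+ γδ population, add the IFN-γ events with IL-17A to those without it. Divide by the population's event count, multiply by a hundred, and take away the percentage in the monensin barcode. Show both subsets, and write the stimulus beside your annotation.

What if you see IL-17A and no IFN-γ? You know that the cells were activated, but priming may have failed. Test your IL-23 stock and inspect the Tbet channel, since the response requires Tbet. Finally, don't assume that this treatment reveals the full capacity of the neighboring RORγt-negative clusters. They need their own validation.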